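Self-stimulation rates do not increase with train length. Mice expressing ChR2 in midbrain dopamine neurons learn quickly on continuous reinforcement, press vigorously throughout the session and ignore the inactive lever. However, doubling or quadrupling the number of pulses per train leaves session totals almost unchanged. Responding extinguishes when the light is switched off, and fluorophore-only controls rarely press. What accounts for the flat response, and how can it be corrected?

The likeliest explanation is a ceiling on response rate. On continuous reinforcement, even a moderate reward sustains near maximal pressing, so session totals say little about reward size. The controls already establish that the stimulation is reinforcing.

1. The schedule may be hiding a real difference in value. Add a lockout of about 1 s from train offset, since longer trains can sustain pressing across a gap where shorter ones fail. A choice between two levers or a progressive ratio may also reveal it, but pilot moderate ratios first because responding can collapse.
2. Longer trains may use up response time, particularly if mice pause or presses go uncounted during stimulation. Recalculate rates with that time excluded. A fixed timeout that just covers the longest train can leave the ceiling intact.
3. The shortest train may already saturate the reward. Test 1, 2, 5, 10 and 20 pulses at 20 Hz, and reduce power if the smallest trains still sustain full responding.
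4. Later pulses may add little because dopamine neurons can follow poorly at high frequencies. If stimulating above about 50 Hz, return to 20 Hz with 5 ms pulses.

After confirming the delivered trains with a photodiode, the quickest test is the lockout. Waits of 3 s or more can suppress pressing for every train, but this varies between labs, so pilot 0, 1, 3 and 10 s with each train, then repeat 0 s to check for fatigue. If rates do not separate, offer 5 versus 20 pulses on separate levers, then reverse sides. A preference that follows the longer train shows that the rate measure was at fault. Indifference suggests saturation or poor following, so repeat at lower power and frequency. If choice remains flat, accumbens dopamine photometry can show whether release actually grows with train length.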